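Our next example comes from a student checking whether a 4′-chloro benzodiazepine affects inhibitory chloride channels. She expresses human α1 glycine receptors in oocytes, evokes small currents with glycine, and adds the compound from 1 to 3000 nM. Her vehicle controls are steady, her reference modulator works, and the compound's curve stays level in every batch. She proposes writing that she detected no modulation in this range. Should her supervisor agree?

Remember when a level curve deserves suspicion. At a GABAA receptor carrying the classical benzodiazepine site, potentiation there may hide inhibition elsewhere, notably with a 4′ halogen. You would then rerun the curve in flumazenil and watch for currents dropping below the GABA-plus-flumazenil response.

But she is recording from glycine receptors, which lack that site. The potentiation that flumazenil is meant to strip away cannot occur in her preparation. Her supervisor should agree: she can normalize to glycine alone, show her confidence intervals, and keep the sentence as written.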